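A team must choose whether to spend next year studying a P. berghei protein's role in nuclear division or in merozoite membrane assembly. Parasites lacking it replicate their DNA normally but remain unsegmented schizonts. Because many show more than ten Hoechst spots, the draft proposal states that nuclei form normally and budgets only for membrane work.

1. The spots were counted in unsegmented cells, so what remains unknown?

The last nuclear division, which coincides with segmentation, may have failed. Segregated chromosome sets can look separate while sharing one nucleus.

2. Which check should precede the budget?

Score Giemsa nuclei and Hoechst foci independently in matched late samples. For each stain, compare the proportion exceeding ten against controls.

3. How should the outcome guide spending?

Two normal counts favour studying segmentation. Numerous foci with scarce Giemsa nuclei keep nuclear division in contention. Neither stain is definitive, so fund envelope imaging first.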